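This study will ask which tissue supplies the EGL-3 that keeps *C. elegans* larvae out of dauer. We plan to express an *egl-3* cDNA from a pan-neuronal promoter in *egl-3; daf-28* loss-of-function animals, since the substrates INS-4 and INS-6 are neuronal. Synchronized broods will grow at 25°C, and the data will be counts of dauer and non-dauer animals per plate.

Neuronal rescue alone will not identify the source. In this assay, transgenes aimed at intestine also rescue, and so, partly, do those aimed at muscle, which normally lacks EGL-3. Results differ between labs, and full rescue confined to one cell group is ordinary for other phenotypes, so we will determine the pattern in our own strains.

We will add intestinal and muscle constructs, and confirm expression of all three with a co-transcribed fluorescent reporter. For three lines per construct, rescue will be calculated as the dauer fraction of non-transgenic siblings minus that of transgenic animals. No tissue will be designated a negative control.

If only neurons rescue, they become the candidate site. If other transgenes rescue, each will be reported as sufficient in the *daf-28* background. We will assign no mechanism, as these counts cannot separate secretion, local processing of other insulins and promoter leak too weak for the reporter to show.

Tissue-specific removal is unproven in this assay, and redundant sources could hide its effect. It is still the first test to try, and we will name a normal source only if removing native EGL-3 there, alongside single-copy rescue, supports it.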